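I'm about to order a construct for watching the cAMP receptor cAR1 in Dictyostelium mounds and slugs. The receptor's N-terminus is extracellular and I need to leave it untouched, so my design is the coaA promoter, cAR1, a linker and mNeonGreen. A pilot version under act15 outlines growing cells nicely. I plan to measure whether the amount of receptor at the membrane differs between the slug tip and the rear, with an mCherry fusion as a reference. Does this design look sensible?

Order cAR1-linker-Achilles instead. Your design ends in mNeonGreen, and with nothing attached to its C-terminus, that protein can lose most of its fluorescence as slugs form. You could easily mistake this for removal of the receptor. A good pilot in growing cells offers no reassurance, because the loss comes later.

The choice starts with which end of the partner can be tagged. For a partner with an available N-terminus, you could use mNeonGreen, a linker, and then the partner with its stop codon, though that remedy is established only for Lifeact. Your fluorophore has to come last, which makes Achilles the better choice. Excite it at 488 nm and collect through a GFP emission filter.

Keep coaA, since it expresses more uniformly across slugs than act15, but do not expect it to protect mNeonGreen. For the reference, I would switch to mScarlet-I, because mCherry fusions can clump in slugs. If you add a third color, pick mTurquoise2 over mTagBFP2 for the same reason.

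Reports from different groups are mixed, so find out whether the fading affects you. Ordinarily you would test both mNeonGreen orientations against Achilles. Since one is ruled out here, compare cAR1-mNeonGreen with cAR1-Achilles using an identical backbone, promoter and acquisition setup.

Begin by viewing whole slugs made entirely of transformed cells. If you mix in unlabeled cells first, the rare bright cells left by a poor construct will pass for the mosaic you intended. Next, record intensities from growing cells and from the tip and rear of roughly ten slugs per line, subtracting background throughout. Then calculate:

Retention = median slug intensity / median growing-cell intensity.

Much lower retention with mNeonGreen than with Achilles implicates the tag. Finally, inspect the chosen line for aggregates and verify its localization against an independent membrane marker before interpreting regional differences.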